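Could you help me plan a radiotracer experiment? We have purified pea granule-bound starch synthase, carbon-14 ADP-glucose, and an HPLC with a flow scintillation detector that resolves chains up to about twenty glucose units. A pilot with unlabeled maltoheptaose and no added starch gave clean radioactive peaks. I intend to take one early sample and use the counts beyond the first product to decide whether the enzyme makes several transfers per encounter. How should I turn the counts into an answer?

Change the acceptors before you spend more label. Granule-bound synthases can switch behavior with degree of polymerization (DP). The barley enzyme looks distributive on short chains, lets DP7 accumulate, and appears modestly processive from about DP8, where it works roughly three times faster. If pea is similar, your first radioactive product will be reused preferentially, putting counts into later peaks even if it is always released. That threshold is inferred from just one enzyme, so begin by finding yours.

1. Measure initial incorporation on every available length with 10 mM acceptor and 1 mM ADP-glucose. Look for a jump, and repeat at subsaturating acceptor to get relative rates, k.

2. Choose an acceptor at or beyond the jump, provisionally DP8 to DP10. Run maltotriose in parallel, with soluble starch synthase I as a distributive control.

3. Combine 5 mM acceptor with 7.5 mM ADP-glucose of known specific radioactivity. Sample from a few percent conversion up to donor exhaustion, giving maltotriose's products time to cross the boundary. Exclude later samples, since ADP can drive reversal and reshuffle lengths. Your detector will miss any unlabeled shortened chains, so watch the donor peak.

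4. Convert each peak's counts to moles of glucose, then divide by its number of added units to get moles of chains. Obtain the remaining acceptor by subtraction.

5. Calculate the distributive expectation from dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), where c(n) is the molar concentration at length n. Keep k flat past your longest standard, then try other values. Match both reactions to the model at equal incorporated glucose.

6. Check for a shallow, extended tail while the acceptor still outnumbers its first product. Then plot the long acceptor's fraction of multiply extended products against conversion. An intercept above zero supports repeated transfers per encounter, because reuse of released products vanishes at zero conversion.

Give separate conclusions for short and long chains, and limit them to reactions without amylopectin.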